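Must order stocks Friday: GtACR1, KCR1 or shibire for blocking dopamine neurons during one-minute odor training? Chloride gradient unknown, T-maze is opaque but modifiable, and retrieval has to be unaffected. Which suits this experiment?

Order GtACR1. It has worked in fly dopamine neurons in learning experiments, so the unknown chloride gradient is a modest risk, and inhibition ends promptly enough to leave retrieval alone.

Fit a clear training tube with green LEDs around it, starting near 20 to 50 µW/mm² measured inside, behind any shock grid. Illuminate continuously for the reinforced odor minute and test in darkness. Feed adults 0.5 mM all-trans-retinal for three days in the dark. Run both parental controls with light and experimental flies without it. If those unlit flies learn poorly, exclude stray light and then lower expression, since abundant opsin can sometimes impair neurons in darkness. Also pair odor with light alone, because inhibiting some dopamine neurons can itself create a memory.

Add an established 20xUAS-KCR1 line to Friday's order as a backup if you can. It avoids dependence on chloride and uses the same green LEDs, but has a shorter track record and some sodium permeability. Switch to it if GtACR1 fails or seems to activate your cells.

Shibire is best only if lighting the maze proves impractical. It needs roughly 10 to 15 minutes of prewarming at 32°C and recovery afterward, so you can't confine the block to that minute or cleanly test immediate memory.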